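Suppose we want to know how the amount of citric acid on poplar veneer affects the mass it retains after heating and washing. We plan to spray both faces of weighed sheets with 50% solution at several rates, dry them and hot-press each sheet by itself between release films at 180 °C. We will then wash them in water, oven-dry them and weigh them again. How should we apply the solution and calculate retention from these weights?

The procedure follows from what contributes to each weighing. A sheet begins as dry wood, gains acid and water during spraying, and loses water and some other material during heating and washing. Its final dry mass records the net result.

Coating both faces causes trouble when poplar veneers must bond to each other with citric acid alone. Two equally treated faces then delaminate severely, on the evidence of a brief observation, whereas a treated face bonds well to a bare one. Here each sheet is pressed alone between films, so no wood joint has to hold. Whether placement or quantity causes that delamination makes no difference, and ordinary two-sided spraying is appropriate.

1. Oven-dry each sheet to constant mass, and call this M0.
2. Weigh it immediately before and after spraying each face. Add the two gains to obtain the solution mass, S. Weighing the sheet avoids counting spray that misses it.
3. Since the solution is half acid by mass, the acid applied is A = 0.5 × S. The loading relative to dry wood is A / M0.
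4. Dry, press and wash all sheets in the same way, then oven-dry them to obtain M1. The fractional mass change is G = (M1 − M0) / M0.
5. Wood itself loses some mass during heating and washing, so take water-sprayed sheets through the same steps. Call their mean fractional change Gc, which will usually be negative.
6. Subtract this background. The corrected gain is G − Gc, and the apparent retained fraction is R = (G − Gc) × M0 / A.

R is a net figure, because the acid can also alter how much wood dissolves, and ester formation releases water. Plot the corrected gain and R against loading, using separate sheets as replicates. Spray both faces as planned, and count both coats in the dose.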